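An empty lane on a gel suggests that a yeast never made the protein it was meant to secrete. With Pichia grown in diluted salts, the protein may have been made and then digested. The weaker medium stores less ammonium, and nitrogen hunger probably unleashes proteases. Extra ammonium chloride at the outset guards against the loss.

Faint labelling can be just as deceptive. Human fibroblasts given tagged galactose reportedly put much less of it into lipids when their glucose is lowered, a step meant to help the tracer. They are probably short of energy and raw materials. In both cases, cells receive the ingredient on the experimenter's mind while missing another.

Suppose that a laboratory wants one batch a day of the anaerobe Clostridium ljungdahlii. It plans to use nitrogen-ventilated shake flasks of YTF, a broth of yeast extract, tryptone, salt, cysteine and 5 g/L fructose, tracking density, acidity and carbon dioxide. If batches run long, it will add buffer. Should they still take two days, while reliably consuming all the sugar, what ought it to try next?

This plan accounts for the fuel but never audits the rest of the menu, and growth can go no further than its scarcest requirement allows. Fructose is the ingredient in view, while metals arriving unmeasured in the extracts are the counterpart of the ammonium and glucose. The laboratory could write off a fast organism as slow. One difference matters: nothing has been diluted or withheld, so returning to the standard recipe offers no rescue.

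It takes knowledge of this bacterium to go further. Standard YTF gives it too little iron, and once that is spent, it ferments steadily while adding little biomass. The telltale is a level carbon dioxide rate with sugar still present. The next flasks should receive 20 µM iron(II), or 5.6 mg of ferrous sulfate heptahydrate per litre, beside plain controls from the same starter. Expect an optical density near 2 in roughly a day. Since extract lots vary, check that the level stretch has vanished before fixing the daily schedule.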